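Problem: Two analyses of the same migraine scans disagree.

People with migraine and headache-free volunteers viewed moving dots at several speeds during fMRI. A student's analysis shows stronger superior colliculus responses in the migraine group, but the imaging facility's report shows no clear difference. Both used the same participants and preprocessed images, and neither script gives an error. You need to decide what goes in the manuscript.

Likely cause: The analyses may define the nucleus differently. Its strongest voxels are so few that a changed border can replace them, and this can affect patients more than controls. Rerunning either script will not reveal that.

Fix: Obtain a template mask and manual outlines drawn without knowledge of diagnosis. Cross them with two rules for keeping the top 10% of voxels: each speed's t-statistic, and a single F-test across speeds against baseline. Include whole-mask averages too. Express each result as 100 × mean condition coefficient / mean baseline of those voxels.

Under one statistical model, list group means, differences and confidence intervals. Concentrate on pairs that differ only in outline. Subtract each participant's template value from their manual value, and test that difference between groups. Where results conflict, examine mask size, alignment, temporal signal-to-noise and voxels lying outside the nucleus.

What to report: Keep the planned primary analysis, but call the finding method-dependent if its direction or approximate size changes. Evidence for this problem is thin and comes from auditory imaging. It does not establish which outline is more accurate.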